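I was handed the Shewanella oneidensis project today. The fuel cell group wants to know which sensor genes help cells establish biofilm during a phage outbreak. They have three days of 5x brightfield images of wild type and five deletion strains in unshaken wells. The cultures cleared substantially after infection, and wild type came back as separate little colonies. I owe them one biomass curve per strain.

Ordinarily I would count whatever is darker than background, but that treats any pile of cells as biofilm. After heavy lysis, strains short of matrix can form broad aggregates absent from wild type. These could supply most of a mutant's signal and erase its defect.

What I need most, then, is a strain unable to synthesize matrix, grown beside the others for all three days, with and without phage. A sensor deletion might still make matrix, and uninfected wells might never aggregate. The evidence for this effect is narrow, so the control also tells me whether Shewanella needs any correction.

I will invert, normalize local contrast, blur, apply one threshold, and median-filter the mask. Then I will cap object area to exclude the infected control's aggregates while keeping mature wild-type colonies, using that cap everywhere. Summed inverted intensity in the retained objects gives my curves, with aggregates plotted separately.

In wells withheld from tuning, the infected control should score near zero. I will verify the ranking by matrix staining, which becomes my main measurement if sizes overlap.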